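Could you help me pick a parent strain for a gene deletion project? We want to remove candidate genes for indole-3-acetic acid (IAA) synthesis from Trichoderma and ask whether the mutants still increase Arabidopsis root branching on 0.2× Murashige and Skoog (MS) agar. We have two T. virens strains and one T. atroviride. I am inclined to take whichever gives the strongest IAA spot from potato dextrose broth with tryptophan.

That criterion suits a study of synthesis in broth, but it could give you a poor parent for the root experiment. Both your species include a strain that is positive in that broth and stimulates lateral roots on MS agar, while yielding no detectable IAA in liquid 0.2× MS, tryptophan or no tryptophan. You could spend months deleting a pathway that contributes little on your plates.

First culture all three in MS alongside the broth, each with and without 10 mM tryptophan. Extract the filtrates at pH 3 with ethyl acetate, including IAA-spiked MS to confirm recovery. On thin-layer chromatography, require the standard's colour as well as its position, and check that the spot depends on tryptophan. One T. virens strain gives a misleading, off-colour spot in unsupplemented MS. Confirm activity with DR5::GUS reporter seedlings.

Tryptophan-fed positives demonstrate only capacity, and liquid negatives can miss root-induced production. Therefore measure IAA by mass spectrometry in each strain's seedling co-culture, against uninoculated plates. Build your mutants in a strain that both raises IAA there and increases branching.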